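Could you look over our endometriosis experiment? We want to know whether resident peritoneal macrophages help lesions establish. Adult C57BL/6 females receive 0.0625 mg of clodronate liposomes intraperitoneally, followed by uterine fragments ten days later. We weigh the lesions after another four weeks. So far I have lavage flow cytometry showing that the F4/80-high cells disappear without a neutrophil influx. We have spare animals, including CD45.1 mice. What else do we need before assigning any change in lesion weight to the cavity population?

The usual approach is to verify depletion in lavage and credit the outcome to the missing cells, but lavage cannot show what happened elsewhere. Liposomes travel through lymph into blood, and even your dose kills most Kupffer cells within a day. Omental macrophages appear partly depleted too. Monocytes then restock the liver, so a late count can look untouched.

1. Keep your dose, made from 12.5 µl of 5 mg/ml stock brought to 250 µl with PBS. Its advantage is limited inflammation.
2. Collect lavage, liver and omentum from treated and control females at 24 hours, on implantation day and at lesion harvest. The first collection matters most, because refilling will conceal the loss.
3. Identify Kupffer cells as F4/80-high and CD11b-intermediate, leaving TIM4 out of the gate. Report their number and the percentage expressing TIM4. Newcomers express F4/80 and gain CLEC4F but initially lack TIM4, so a normal number with a lower percentage indicates replacement.
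4. Compare omental TIM4 separately in CD102-positive and CD102-negative macrophages, since most TIM4-positive cells normally belong to the former.
5. Establish origin at harvest with fate mapping or shielded bone marrow chimeras. Over your five weeks, recruits can gain TIM4.
6. Add a rescue arm. Eight days after dosing, give 100,000–200,000 purified CD45.1 cavity macrophages and ask whether lesion weights return toward control values. Locate the donor cells, because they can also enter the depleted omentum.

Without an independent test like this, describe any effect as a consequence of macrophage depletion in several tissues. The evidence is limited to one strain and supplier, and is indirect for the omentum, so let your early samples establish what your preparation does. Whether replacement Kupffer cells affect lesions is unknown.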